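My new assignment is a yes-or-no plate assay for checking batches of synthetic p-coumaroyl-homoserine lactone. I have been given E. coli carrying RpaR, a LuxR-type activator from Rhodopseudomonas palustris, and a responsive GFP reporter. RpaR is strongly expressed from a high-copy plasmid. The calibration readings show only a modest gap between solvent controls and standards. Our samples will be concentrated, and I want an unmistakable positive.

The usual move is to keep activator expression high for a strong signal, but excess activator can light up blanks and depress positives. If deleting rpaR removes my background, I will cut its translation roughly a hundredfold using the ribosome-binding site B0033, try a weaker design too, and keep GFP translation strong. That could improve both ends at once. The half-maximal concentration should rise, which is acceptable while my wells contain ten to twenty times that level. I am extrapolating from BjaR, so I will compare full dose responses with the original before switching.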